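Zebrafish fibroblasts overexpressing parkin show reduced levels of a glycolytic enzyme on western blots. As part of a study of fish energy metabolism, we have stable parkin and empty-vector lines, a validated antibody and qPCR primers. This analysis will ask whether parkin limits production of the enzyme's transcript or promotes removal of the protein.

We will separate the activities by location, since mutating the catalytic cysteine can abolish both and falsely implicate degradation. Intact parkin carrying an N-terminal nuclear export signal will be compared with empty vector and equally expressed wild type.

As this strategy is unproven in fish, we will first verify nuclear depletion and loss of any transcript repression. Continued protein reduction will then suggest cytoplasmic degradation, whereas recovery of transcript and protein will favor repression. Promoter occupancy and half-life assays will check these assignments, because export would also interrupt nuclear degradation.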